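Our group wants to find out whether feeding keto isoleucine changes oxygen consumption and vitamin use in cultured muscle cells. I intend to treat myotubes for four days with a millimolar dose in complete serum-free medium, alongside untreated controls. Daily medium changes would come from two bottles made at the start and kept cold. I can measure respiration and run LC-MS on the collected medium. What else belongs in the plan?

Check that the bottles deliver equal riboflavin. Keto isoleucine substantially lowers it in a defined CHO medium during cell-free refrigeration, so a loss is worth anticipating in yours. Respiration relies on cofactors made from this vitamin, and anything lost beforehand would look like extra uptake if you used the control's starting value.

Hold both media without cells for four days, with some portions in foil and others handled normally. Measure riboflavin by standard addition at the beginning and end.

If it declines only with light exposure, try shielding. If the wrapped portions lose it as well, try adding the keto acid at each medium change or replacing the missing vitamin. Either way, reassay before treating cells. A respiratory change that persists at equal riboflavin is not caused by the shortage.

Calculate daily vitamin use from each medium's own fresh and spent concentrations, subtracting the loss in cell-free wells. If riboflavin stays matched through storage and incubation, keep your recipe and compare the myotubes as planned.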